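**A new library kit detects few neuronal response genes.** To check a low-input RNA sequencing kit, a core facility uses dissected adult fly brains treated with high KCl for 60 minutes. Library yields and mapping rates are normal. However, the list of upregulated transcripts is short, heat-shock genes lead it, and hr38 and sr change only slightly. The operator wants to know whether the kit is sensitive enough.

Suspect an early harvest before blaming the kit. KCl induces activity genes in dissected fly brains more slowly than optogenetic or thermogenetic firing does, so stress transcripts dominate at one hour. Prepare new brains in 85–90 mM KCl saline, with NaCl reduced equally, incubate continuously for 90 minutes, and lyse immediately. Include time-matched saline and freshly dissected controls. Expect stronger markers and a longer list. Because the best time is not firmly established, compare 60, 90 and 120 minutes if material permits.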